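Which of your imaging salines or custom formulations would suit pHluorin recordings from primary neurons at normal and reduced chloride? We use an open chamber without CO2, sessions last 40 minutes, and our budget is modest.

Choose a HEPES-buffered, bicarbonate-free Tyrode's saline without phenol red, plus a matched low-chloride version. Check any stock product against these specifications:

- For normal chloride, use 140 mM NaCl, 2.5 mM KCl, 2 mM each of CaCl2 and MgCl2, and 10 mM each of HEPES and glucose, at pH 7.4.
- For reduced chloride, replace the NaCl with sodium methanesulfonate or gluconate, leaving about 10 mM chloride. Gluconate binds calcium, so add calcium gluconate until free calcium matches.

Match osmolality to your culture medium and perfuse slowly to offset evaporation. For field stimulation, add 10 µM CNQX and 50 µM AP5 to prevent recurrent activity.

Making both yourself is cheapest. If you can't measure free calcium, methanesulfonate is worth the extra cost because it binds much less. With gluconate, avoid 20 to 25 mM HEPES, since trapped buffer can keep glutamatergic vesicles from fully reacidifying. If traces plateau above baseline, try 5 mM in both salines.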